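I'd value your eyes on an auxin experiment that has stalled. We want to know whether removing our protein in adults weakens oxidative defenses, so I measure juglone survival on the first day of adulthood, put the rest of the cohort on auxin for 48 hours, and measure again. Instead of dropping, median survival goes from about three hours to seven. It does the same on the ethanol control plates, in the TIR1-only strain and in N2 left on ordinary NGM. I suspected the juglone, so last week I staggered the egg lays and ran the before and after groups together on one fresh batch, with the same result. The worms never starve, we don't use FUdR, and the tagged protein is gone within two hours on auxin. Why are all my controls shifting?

Your controls are almost certainly shifting because they're two days older. Day 1 adults can be unusually sensitive to acute juglone, with resistance peaking near day 3, possibly through changes in body size, uptake or defenses. Untreated N2 rules out auxin, ethanol and TIR1, and the staggered run rules out the juglone batch. The age pattern varies between labs, so check yours with N2 on days 1, 2, 3 and 5.

- Compare auxin with ethanol at the same age, in both tagged and TIR1-only worms. Your existing day 3 data allow this, and so far suggest no large effect.
- Since depletion takes two hours, try four hours of auxin on day 3, when there's more resistance to lose, continuing it during the assay.
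- Use about 60 worms per group in three replicates, with skn-1 RNAi as a sensitive control.

If depletion still does nothing, try halving the juglone, because rapid killing can hide inducible defenses.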